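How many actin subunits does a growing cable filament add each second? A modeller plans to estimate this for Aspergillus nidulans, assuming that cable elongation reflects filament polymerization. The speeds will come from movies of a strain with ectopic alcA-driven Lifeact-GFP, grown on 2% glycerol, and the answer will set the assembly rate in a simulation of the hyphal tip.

Most people would multiply the speed on glycerol, v, by about 370 subunits per micrometre, giving J = 370v. But glycerol can yield enough Lifeact to stabilize cables. If it slows them by a factor s, then v = v₀/s, so J = J₀/s, where zero marks undisturbed values. Because s can be about six but is unknown for this strain, it must be reduced experimentally. Growth on 2% threonine plus 0.01% glucose lowers expression and largely restores dynamics in SNT95. Start there, tune the glucose, and calculate J from the dimmest trackable condition.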